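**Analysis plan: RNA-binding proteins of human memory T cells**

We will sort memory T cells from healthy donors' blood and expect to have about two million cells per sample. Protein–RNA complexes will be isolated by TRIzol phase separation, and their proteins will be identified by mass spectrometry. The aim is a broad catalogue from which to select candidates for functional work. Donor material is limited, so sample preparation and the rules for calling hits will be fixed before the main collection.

**Starting choice.** Mild formaldehyde will be our provisional crosslinker. In HEK293T cells at about 50 million per sample, it recovers much more protein than conventional UV, with no more enrichment of histone H3 or actin. Defaulting to UV could therefore waste scarce material. Whether that benefit carries over to small numbers of T cells is unknown, so a pilot will come first.

**Pilot.** One pool of sorted cells will be divided so that every capture uses our intended input.

1. The first arm will receive 0.1% formaldehyde for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. The second will receive 254 nm UV at 400 mJ/cm². The third will remain uncrosslinked.
2. Each arm will be processed with and without RNase digestion of the interphase, giving six captures.
3. Equal shares of the final organic phases will be blotted beside starting lysate.
4. Blots will be probed for H3, actin and an established binder that has no RNA recognition motif, since proteins with that motif can be recovered without crosslinking.

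**Calling hits.** Candidates must show RNase-dependent recovery across donors. Proteins with RNA recognition motifs will not be excluded solely for weak enrichment over uncrosslinked samples. Annotated glycoproteins, which the separation itself enriches, will be removed at the cost of any that bind RNA.

**Confirmation.** Formaldehyde hits will be described as RNA-associated. Priority candidates will be recaptured with UV and an uncrosslinked control before we claim direct binding. Those not detected will remain candidates, as UV may recover too little to see.

**Decision rule.** If formaldehyde gives the strongest binder band, that band requires RNase, and both non-binders are excluded, we will use it for all donors. Failing that, we will use UV if its signal is clean and sufficient. If neither passes, we will adjust crosslinking and extraction and repeat the pilot before collecting further.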